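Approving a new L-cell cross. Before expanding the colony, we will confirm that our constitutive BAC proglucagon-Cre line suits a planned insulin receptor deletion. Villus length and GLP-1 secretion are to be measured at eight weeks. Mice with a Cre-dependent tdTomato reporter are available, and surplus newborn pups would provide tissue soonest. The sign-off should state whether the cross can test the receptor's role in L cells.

1. Wait for eight-week duodenum. In mouse small intestine, this driver labels GLP-1-negative villus stroma that is present in adults but undetected in newborns.
2. Take Cre-positive and Cre-negative littermates, both carrying tdTomato, to show that labelling requires Cre. Do not substitute a direct promoter reporter, which misses these cells.
3. Stain for tdTomato and GLP-1, and keep a separate tally for the lamina propria. This step matters most, because epithelial counts cannot reveal stromal targeting. Look for labelled, hormone-negative mesenchymal cells inside villi.
4. To characterise them, add separate reporter co-stains for vimentin and α-smooth muscle actin. Each stains only a subset, so a negative cell may still be stromal.
5. Combine location, shape and hormone staining for every call, because some L cells are vimentin-positive.
6. Check whether labelled stroma expresses the receptor. Labelling alone does not show that deletion there matters, so if it is expressed, consider testing whether an epithelium-restricted driver reproduces the phenotype.
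7. List stroma among the presumed targets on the sign-off, and require independent evidence for any L-cell attribution.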